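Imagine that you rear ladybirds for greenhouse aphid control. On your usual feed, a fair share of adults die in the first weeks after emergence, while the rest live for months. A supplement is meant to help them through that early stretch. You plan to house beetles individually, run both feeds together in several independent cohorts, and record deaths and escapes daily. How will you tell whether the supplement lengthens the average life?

Many of you will suggest logrank. Think about what success would look like, though. The survival curves would part early and meet again in old age. Logrank is strongest when one group's risk is a fixed multiple of the other's throughout life. Here, all those late deaths add noise, and if the risks reverse, they subtract from your signal.

Start by checking the timing in a pilot, because this lesson comes from worm diets and may not hold for beetles. Compute daily mortality as −ln(1 − deaths/number at risk), average over cohorts, and plot it against age on a logarithmic axis. If the lines are parallel or part late, keep logrank. If they part early and converge, write generalized Wilcoxon into your protocol as the primary test. That advance decision matters most.

Here is the calculation. At each death time, you have n beetles at risk, a fraction f of them on the supplement, and d deaths. Escaped beetles count only until they leave. You expect E = df supplemented deaths, with variance V = df(1 − f)(n − d)/(n − 1), and you observe O. Let w be pooled survival just before that time. Work within cohorts, then add everything up:

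Z = Σw(O−E)/√(Σw²V).

Compare Z with the standard normal distribution. Notice that w shrinks as beetles die, so the early weeks dominate. Set w to 1 and you have logrank, which you also report, without swapping tests to get the nicer answer. If you try several supplements, correct for multiple comparisons.

Then tell the grower how many days were gained. Give the difference in Kaplan-Meier means, its confidence interval, and each group's age at 75% mortality. You cannot bound that gain from a logrank p-value or a single hazard ratio.

Finally, redraw the mortality plot, preferably with five or more cohorts. If the early gap keeps appearing, you may claim fewer early deaths, but you have not shown that the beetles age more slowly.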